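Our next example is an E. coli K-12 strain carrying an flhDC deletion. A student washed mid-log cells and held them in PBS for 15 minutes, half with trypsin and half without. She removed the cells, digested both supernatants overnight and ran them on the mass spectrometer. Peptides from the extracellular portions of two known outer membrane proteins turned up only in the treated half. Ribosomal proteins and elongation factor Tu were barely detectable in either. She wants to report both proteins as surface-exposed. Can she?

Start by asking whether either hit could be a soluble exported protein. That matters because in flagellated cells, proteins such as FlgM can appear only after trypsin treatment without being on the surface, so subtracting the control misleads you. But look at her genotype. Without flhDC, the cells build no flagellar export apparatus, and both of her hits are anchored in the membrane anyway. With little lysis and matched digestion, the ordinary comparison holds. She should subtract the control and report both proteins as surface-exposed.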